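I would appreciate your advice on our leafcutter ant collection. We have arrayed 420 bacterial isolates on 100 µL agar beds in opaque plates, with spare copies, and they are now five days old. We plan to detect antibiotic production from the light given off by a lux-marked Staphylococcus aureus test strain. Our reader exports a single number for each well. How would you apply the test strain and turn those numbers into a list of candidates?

Apply the test strain as a broth suspension. If you set it in agar, a hydrophobic antibiotic may clear the middle of a well yet leave a living halo against the plastic. That halo goes into your single number and can cost you an excellent candidate.

On day seven, bring a log-phase culture to 5 × 10^7 CFU/mL, dilute it a hundredfold in nutrient broth and dispense 100 µL per well. Expect perhaps a tenth of the light that agar gives, and judge the setup by whether it sorts known strains correctly. Include nonproducers, a hydrophobic-antibiotic producer, reporter alone and blanks without reporter.

Hold three replicate sets in a humid 30°C incubator, reading at 24 hours and once more at 48. Add four blank standard deviations to the blank average, and list isolates that consistently fall to that level or lower. Resist raising the line, because fast growers can approach it without making any antibiotic.

Leave the list unranked, rule out strong acidification, and retest from your spares using inhibition zones or extracts in liquid culture.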